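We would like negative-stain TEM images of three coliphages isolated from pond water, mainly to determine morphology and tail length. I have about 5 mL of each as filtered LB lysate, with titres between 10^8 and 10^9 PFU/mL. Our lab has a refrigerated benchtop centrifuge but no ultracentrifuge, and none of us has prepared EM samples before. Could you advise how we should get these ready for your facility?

Your benchtop centrifuge should be enough, as most tailed phages pellet at around 20,000 × g. The aim is about 50 µL at 10^10 PFU/mL with the LB washed out, because broth obscures fine detail.

- Keep 1 mL of each lysate as stock. For any near 10^8 PFU/mL, first make a stronger lysate by soaking confluently lysed plates in 5 mL of SM buffer for a few hours and filtering.
- Spin two 1.5 mL aliquots at 20,000 × g for 90 minutes at 4°C. Mark the outer wall, as the pellet may be invisible.
- Remove all but 50 µL, add 1 mL of filtered 0.1 M ammonium acetate at pH 7, and spin again. Repeat this wash once.
- Leave each pellet in 25 µL overnight at 4°C, then mix gently and pool. Avoid vortexing or freezing, which can damage tails.
- Titre the concentrate and the first supernatant to check recovery. If pelleting was poor, use a 100 kDa centrifugal filter instead.

Bring the samples on ice within a day or two, with titres and host details. When booking, ask for help staining, typically with 2% uranyl acetate on glow-discharged carbon grids. For tail length, plan to measure at least 20 intact, uncontracted particles per phage.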